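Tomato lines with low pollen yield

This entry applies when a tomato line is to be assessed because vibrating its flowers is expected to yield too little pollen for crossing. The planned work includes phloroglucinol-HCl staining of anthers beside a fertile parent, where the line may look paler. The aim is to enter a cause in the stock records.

1. Sample at least three plants each of the line and its parent for anatomy as well as staining. In Arabidopsis cand1-3, nearly unstained anthers keep roughly normal lignin autofluorescence and open, while most pollen aborts. This warrants a check in tomato without predicting its outcome.
2. Section anthers from late buds through to full opening in the parent, and stain with toluidine blue. This covers the equivalent of Arabidopsis stages 11 to 13 and catches grains that disappear late.
3. Score opening only at the stage when the parent's stomium has split, because younger anthers are normally closed.
4. Apply Alexander stain to intact anthers, so that unshed grains are included. Squeeze out the contents afterwards where the wall is too thick to see through. Aborted grains are green and collapsed, whereas non-aborted grains are purple.
5. Log pale phloroglucinol staining as altered lignin content or composition, since separating these requires chemistry.
6. Take the cause from steps 3 and 4. Enter abortion for collapsed pollen, failed dehiscence for persistently closed anthers, and both where they coincide.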